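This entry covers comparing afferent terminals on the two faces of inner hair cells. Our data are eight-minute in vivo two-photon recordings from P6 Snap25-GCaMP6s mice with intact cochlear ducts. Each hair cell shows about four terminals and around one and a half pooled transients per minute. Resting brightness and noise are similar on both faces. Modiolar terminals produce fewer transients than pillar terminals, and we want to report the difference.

Dismissing the quieter modiolar terminals as a detection failure would throw away a real difference. False silence is a concern when terminals carry little indicator, as is suspected after neonatal viral injection, and rates fall several times below normal. These animals are transgenic, their pooled rates are typical, and the quiet side is as bright as the busy side. Analyse them in the ordinary way.

1. Replace defocused frames, correct drift and interpolate the gaps, so that movement is not scored as activity.
2. Convert traces to (F − F0)/F0, where F0 is resting fluorescence, to put terminals on a common scale.
3. Score peaks taller than twice the trace's standard deviation and broader than 200 ms at half height, which excludes brief noise.
4. Divide each count by eight minutes, and compare the two faces within each mouse, because terminals from one animal are not independent.
5. Report the lower modiolar frequency as found, since it fits the known asymmetry. Call the events calcium transients, because each may contain several spikes.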